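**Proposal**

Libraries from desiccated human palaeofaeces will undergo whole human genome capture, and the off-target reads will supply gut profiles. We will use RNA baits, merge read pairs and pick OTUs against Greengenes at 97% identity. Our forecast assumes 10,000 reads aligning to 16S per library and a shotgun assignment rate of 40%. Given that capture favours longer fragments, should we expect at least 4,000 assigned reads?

**Review**

The forecast infers success at the end of an analysis from an improvement in one property of its input. That inference is unreliable when a procedure may change several properties together, since the one being watched need not govern what is finally usable. Fragment length is the watched property here, while OTU assignment is what the project needs. The figure of 4,000 could thus be an overestimate, and a rarefaction threshold based on it could exclude most specimens.

Ancient dental calculus shows that the concern is practical. After whole human genome capture, its human fragments lengthen, its human content generally stays under 1% and its 16S proportion does not decline, yet only about half as many of those 16S reads may be assigned. Those that are assigned give much the same phylum profile. The loss is unexplained, so I cannot say whether palaeofaeces will share it, or to what degree.

Please replace the promised minimum with 10,000 × 0.4 × r, where r is the captured assignment rate divided by the shotgun rate. The calculus value of 0.5 would give 2,000 reads, but serves only as an illustration. Measure r on several of your own libraries, sequenced before and after capture and analysed identically. Check their phylum agreement at equal depth, and set the threshold from the assigned counts.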